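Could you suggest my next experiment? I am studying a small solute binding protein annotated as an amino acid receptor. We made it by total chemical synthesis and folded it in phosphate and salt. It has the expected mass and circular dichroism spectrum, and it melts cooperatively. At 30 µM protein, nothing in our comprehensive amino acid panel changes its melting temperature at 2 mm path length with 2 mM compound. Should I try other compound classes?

Yes, broaden the screen. A flat panel can mislead when a protein made in cells retains a metabolite from the host or medium, and such preparations need exhaustive dialysis and a retest first. Yours was synthesised chemically and folded in phosphate and salt, so it never met those metabolites and there is nothing of that kind to strip. Test organic acids, sugars, polyamines and peptides at 1–2 mM, keeping the protein at 30 µM. Follow up any shift of about 2 °C or more by isothermal titration calorimetry.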